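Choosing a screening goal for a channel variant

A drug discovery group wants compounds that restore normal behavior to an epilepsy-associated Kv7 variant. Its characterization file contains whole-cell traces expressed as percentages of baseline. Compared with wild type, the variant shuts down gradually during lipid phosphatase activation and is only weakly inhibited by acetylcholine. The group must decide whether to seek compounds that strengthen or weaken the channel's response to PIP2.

Weakening the response seems logical but could worsen the defect, because a variant can resist both challenges while requiring extra PIP2. Base the decision on absolute current density at saturating voltage, measured with and without PIP5K under matched expression conditions. If surface expression is normal and a low basal current rises to wild-type levels, seek strengthening compounds. Robust basal current with a smaller fold rise than wild type supports the opposite goal. Treat decay and recovery speeds as separate properties. Few such variants are characterized, so verify the direction with diC8-PIP2 in excised patches before screening.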